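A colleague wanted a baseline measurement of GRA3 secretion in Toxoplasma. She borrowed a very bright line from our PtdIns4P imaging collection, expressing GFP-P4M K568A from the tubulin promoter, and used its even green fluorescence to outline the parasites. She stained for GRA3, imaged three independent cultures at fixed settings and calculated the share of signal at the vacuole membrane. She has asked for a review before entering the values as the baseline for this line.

Her approach is sound. Strong expression of ordinary P4M would matter here, because that probe binds PtdIns4P tightly, holds granule cargo in an apical vesicle cluster and can cut GRA3 secretion by about half. Her construct, however, carries K568A, the mutation that removes lipid binding. It cannot tie up PtdIns4P, and its even distribution is what one expects of a soluble cell marker. There is no reason to discard bright cells or repeat the work with a weaker probe.

The review need only confirm the routine calculation. For each vacuole, subtract the mean GRA3 intensity over the parasite nucleus from the mean at the vacuole membrane, and multiply by the membrane area. Then subtract background from the mean intensity of the whole vacuole, and multiply by the whole vacuole area. The first quantity divided by the second is the secreted fraction.

Provided that the GRA3 channel is unsaturated and the outlines follow a consistent rule, she should average within each culture and enter the mean and spread of the three cultures as planned.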